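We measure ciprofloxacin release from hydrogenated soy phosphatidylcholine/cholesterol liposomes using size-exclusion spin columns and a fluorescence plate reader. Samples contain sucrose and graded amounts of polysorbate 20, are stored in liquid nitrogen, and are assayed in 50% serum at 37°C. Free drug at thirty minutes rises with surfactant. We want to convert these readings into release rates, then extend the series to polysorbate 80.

The free drug signal has two sources. A percentage B escapes before incubation, mostly during freeze-thaw. The remaining 100 − B then releases a percentage F(t) of itself. Adding them gives:

R(t) = B + (1 − B/100) × F(t).

Since B is the time-zero reading R0, rearranging gives:

F(30) = 100 × (R30 − R0)/(100 − R0).

An endpoint alone therefore confuses burst with rate, whatever the detector. Run a time-zero column for every sample, including unfrozen and surfactant-free frozen controls. Insert the frozen control's F(t) into the first equation. If it reproduces your curve, surfactant changed only the burst.

Expect mostly that with polysorbate 20 up to 0.1%. Freezing crystallizes the trapped drug and lowers its dissolved concentration, so the remainder releases at roughly half the unfrozen rate.

The derivation assumes dispersed vesicles. Polysorbate 80 can agglomerate them on freezing despite sucrose, whereas polysorbate 20 and Brij 30 are compatible. Evidence is limited, so test-freeze any substitute, inspect at thawing and thirty minutes later, and reject deposits or growing turbidity.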